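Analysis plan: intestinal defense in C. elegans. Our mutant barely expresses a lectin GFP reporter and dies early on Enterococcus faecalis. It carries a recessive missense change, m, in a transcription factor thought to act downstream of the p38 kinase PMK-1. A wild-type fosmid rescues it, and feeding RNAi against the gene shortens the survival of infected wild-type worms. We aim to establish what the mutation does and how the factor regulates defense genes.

**Primary test.** We will feed mutant and wild-type worms either RNAi against the factor or empty vector, confirming knockdown by qPCR. Restored GFP in the mutant will indicate that its protein actively suppresses expression. Our existing data cannot decide this, because a permanent repressor can be recessive and rescuable, and both repression and failed induction shorten survival. Survival will be a separate endpoint, expected to improve only toward that of nulls.

**Allele class.** Using two independent deletions, we will compare m/m, m/+, m/null, null/+ and null/null with wild type. We will call gain of function if m/m and m/null both exceed null/null in severity. Loss of function will require no readout worse than the null and no reversion after verified knockdown.

**Normal role.** We will quantify several endogenous targets in infected and uninfected nulls and wild type. Lost induction, together with restored basal expression when the factor is deleted from pmk-1 nulls, will support a repressor-to-activator switch. Adding the factor back should reverse that suppression. Incomplete suppression will suggest other PMK-1 outputs.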